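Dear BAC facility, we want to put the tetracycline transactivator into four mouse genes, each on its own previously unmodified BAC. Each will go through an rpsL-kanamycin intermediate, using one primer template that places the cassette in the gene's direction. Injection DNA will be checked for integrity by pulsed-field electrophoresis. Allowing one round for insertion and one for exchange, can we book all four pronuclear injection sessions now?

Sheared DNA is the commonest worry before injection, but your gel check will catch that.

The timetable is more exposed by its assumption that every transitional construct will grow in the one layout you have chosen. When a layout is unstable in bacteria, repeating the round may bring you no closer, so a few spare days are no protection. Any of your four intermediates could stall in this way, making the schedule too optimistic and wasting a booked session.

Our reason for caution is human transthyretin, where this cassette yields no stable BAC intermediate in the gene's direction but does in the other, even though it is only there temporarily. The cause is unknown, and we can't predict your loci from that one.

Please order both orientations for each gene, making eight parallel insertions. The second primer pair simply exchanges the cassette-binding segments. We will screen both junctions, digest the positives and retransform them. Confirm each booking once one orientation has kept its digest and streptomycin sensitivity after regrowth, leaving time for exchange and sequencing. The transactivator will face the gene's way in every case.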